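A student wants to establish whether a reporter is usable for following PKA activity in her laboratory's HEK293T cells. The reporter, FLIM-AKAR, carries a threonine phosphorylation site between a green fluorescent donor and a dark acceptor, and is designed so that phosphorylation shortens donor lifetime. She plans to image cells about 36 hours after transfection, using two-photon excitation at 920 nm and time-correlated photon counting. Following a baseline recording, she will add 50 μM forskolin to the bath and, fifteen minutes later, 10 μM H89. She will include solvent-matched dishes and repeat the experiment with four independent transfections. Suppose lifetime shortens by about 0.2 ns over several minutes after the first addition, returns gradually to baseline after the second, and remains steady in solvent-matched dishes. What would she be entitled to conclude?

The obvious reading is that the reporter works. Forskolin stimulates adenylyl cyclase, cAMP activates PKA, and phosphorylation of the sensor increases energy transfer and shortens donor lifetime. H89 then inhibits PKA, allowing phosphatases to restore the starting state.

That reading would fail if the shortening came from solvent, illumination damage or instrumental drift. However, the solvent-matched dishes share those influences and stay steady. Progressive damage would also not be expected to reverse when a kinase inhibitor is added. A shift of 0.2 ns is comfortably measurable by photon counting, and lifetime is largely independent of how much sensor each cell expresses.

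H89 does inhibit other kinases, so its effect alone would be weak evidence of specificity. Here, though, it reverses a response evoked through cAMP and read out on a PKA substrate. Another kinase would have to satisfy all three conditions, which is much less plausible than PKA itself.

The straightforward reading holds. With consistent responses across her four transfections, she can conclude that FLIM-AKAR reversibly reports PKA activation in her HEK293T cells, giving about a 0.2 ns response to strong stimulation over minutes. It is usable for following PKA activity, read as the balance between phosphorylation and dephosphorylation of the sensor.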